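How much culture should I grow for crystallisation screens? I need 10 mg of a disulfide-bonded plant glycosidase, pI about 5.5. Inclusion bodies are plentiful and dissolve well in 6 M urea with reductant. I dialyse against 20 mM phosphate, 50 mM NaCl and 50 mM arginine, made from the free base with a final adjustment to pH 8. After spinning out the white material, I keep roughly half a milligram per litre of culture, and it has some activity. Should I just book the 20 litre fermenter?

Try leaving out that final pH adjustment before you grow anything more. Arginine free base pushes your buffer to about pH 10–10.5, which can be part of how it suppresses aggregation, plausibly through stronger charge repulsion and faster disulfide exchange. Your fermenter estimate may rest on a loss that the added acid is causing.

1. Bring the phosphate and salt to pH 8.0 on their own. Stir in 8.71 g/L arginine free base, measure the pH at dialysis temperature, and leave it there.
2. Use HCl to make pH 9 and pH 8 versions from that stock. With spare protein, also run arginine-free carbonate at the unadjusted pH to see whether alkalinity alone suffices.
3. Stir 1 mL of reduced protein on ice. Slowly add 1 mL of buffer containing 2 M urea, then 2 mL containing 1 M, then 4 mL containing 1 M. Finish with 4 mL of urea-free buffer containing 0.2 M arginine. Protein should end up at no more than 0.5 mg/mL.
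4. Give each condition its own small bag and cold bath. Change the buffer after about 16 hours and continue for another 6–12.
5. Read turbidity at 340 nm, centrifuge, and measure soluble protein and specific activity, assaying everything at the same pH. Look for disulfide-linked oligomers on a non-reducing gel. Pick the highest total activity, since clear solutions can contain misfolded enzyme.
6. After folding, move an aliquot into your crystallography storage buffer before exchanging the rest.

Now divide 10 mg by the new yield per litre, allowing for purification losses.

Do keep the pH 8 bag. The alkaline benefit is known only qualitatively from one protein, and plenty refold happily near 8. High pH also promotes deamidation, disulfide damage and carbamylation by urea, so make urea fresh and avoid extending the dialysis. Your pI is comfortably far from 10, but skip this if the enzyme is alkali-sensitive.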